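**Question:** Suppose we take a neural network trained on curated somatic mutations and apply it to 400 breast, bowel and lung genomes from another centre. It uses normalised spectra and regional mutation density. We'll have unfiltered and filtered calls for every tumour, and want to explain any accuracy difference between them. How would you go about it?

**Best answer:** Most people would worry about different patient populations, but your comparison uses the same tumours on both sides.

What matters more is that the inputs are proportions, and one version contains extra, erroneous entries. When a single error keeps recurring, it probably squeezes out the real signal in a consistent way. Here, one false substitution could distort both the spectrum and, since each call has a position, the density profile. Labelling the difference "noise" would make a largely removable loss look intractable.

Search for a dominant artefact first, because taking out just one can restore most of the lost accuracy. Within each tumour type, compare trinucleotide spectra for failed, passing and training calls. Pick classes inflated in breast, bowel and lung alike, and see whether they sit in repeats such as guanine runs. Remove each alone, using filter flags to protect real mutations, and calculate (new accuracy − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). Check the winner on held-out genomes against removing the same number of failed calls from other classes.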